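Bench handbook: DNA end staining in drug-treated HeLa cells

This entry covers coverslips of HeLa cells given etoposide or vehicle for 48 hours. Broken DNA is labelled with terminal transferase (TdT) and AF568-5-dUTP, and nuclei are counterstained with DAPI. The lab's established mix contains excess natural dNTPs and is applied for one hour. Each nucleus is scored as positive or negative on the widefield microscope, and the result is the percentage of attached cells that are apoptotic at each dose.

A short reaction with excess dNTPs is a concern when individual breaks are being counted. Natural nucleotides probably outrun the bulky dye-dUTP, leaving some ends dark, and such work calls for 50 µM dye-dUTP, 10 µM dNTPs and about 12 hours. Here, however, whole nuclei are scored for apoptosis. An apoptotic nucleus has so many ends that partial labelling makes it plainly positive. Use the ordinary TUNEL procedure.

1. Rinse gently, fix and wash the coverslips. Dying cells detach easily, and losing them lowers the apparent percentage.
2. Permeabilize as the kit directs and wash again, so that the enzyme can reach nuclear DNA.
3. Treat one spare coverslip with DNase I, and reserve another for mix without TdT. The first shows that the reagents work, and the second reveals background fluorescence.
4. Apply the established mix with its usual dNTPs. Extra dye nucleotide is unnecessary, because a few dark tails do not change how a nucleus is classified.
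5. Incubate for one hour at 37 °C in a covered, humid chamber. This gives ample signal while protecting the sample from drying and light.
6. Stop the reaction as directed and wash three times in PBS, because leftover fluorescent nucleotide raises the background.
7. Counterstain with DAPI and mount. This reveals every nucleus for the denominator and shows the condensation or fragmentation that supports a call of apoptosis.
8. Choose fields in the DAPI channel and image them at constant settings, so that bright cells do not influence which areas are sampled.
9. Set one threshold using the controls and apply it to every dose, so that the scores are comparable.
10. Divide positive nuclei by total nuclei and multiply by 100. Report the vehicle value alongside, since untreated cultures also contain some dying cells.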